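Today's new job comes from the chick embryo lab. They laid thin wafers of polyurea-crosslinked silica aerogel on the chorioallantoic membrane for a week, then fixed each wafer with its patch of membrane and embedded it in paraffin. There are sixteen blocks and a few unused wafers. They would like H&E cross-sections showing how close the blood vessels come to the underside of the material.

Most people would reach for Superfrost slides, then try silane or poly-L-lysine if something came loose. I expect all three to disappoint. This aerogel embeds and cuts, but tends to float away from those surfaces as staining gets under way. I would be left with membrane and no wafer edge to measure from, and the nearest cells might be gone too.

I will use egg albumin on glass instead, as it can keep the aerogel in place until the H&E is coverslipped. That rests on sparse experience with rat tissue, so I must check it on chick membrane.

I will note each wafer's condition at harvest, embed an unused one, and cut at 5 µm with plenty of spares. One specimen and the blank will be stained first, with a look before dewaxing and another after mounting. That separates sectioning losses from poor adhesion. If both hold, I will continue and measure vessel distances wherever the boundary is intact. Stretches without a wafer edge will be marked as not assessable.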